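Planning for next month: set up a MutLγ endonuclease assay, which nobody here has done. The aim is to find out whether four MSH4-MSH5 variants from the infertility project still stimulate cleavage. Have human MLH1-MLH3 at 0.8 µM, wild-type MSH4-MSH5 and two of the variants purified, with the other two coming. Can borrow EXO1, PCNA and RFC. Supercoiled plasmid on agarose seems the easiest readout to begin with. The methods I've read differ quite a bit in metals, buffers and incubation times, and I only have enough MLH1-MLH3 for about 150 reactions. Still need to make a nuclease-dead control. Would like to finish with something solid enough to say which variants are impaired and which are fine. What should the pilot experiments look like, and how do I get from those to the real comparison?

Use the pilots to find a condition where wild-type MSH4-MSH5 stimulates nicking at least threefold without exhausting the substrate. Supercoiled plasmid is a good readout. I'd use manganese to confirm that MLH1-MLH3 is active, then compare variants in magnesium with the partner proteins, where cleavage depends more on stimulation.

Start the nuclease-dead MLH3 D1223N prep now, purifying it exactly like wild type. Ask whether the EXO1 is nuclease-dead D173A, which you want because active EXO1 degrades nicked product. Freeze MLH1-MLH3 in small aliquots.

Try 15 µl reactions with 100 ng plasmid, 25 mM Tris-acetate pH 7.5, 1 mM DTT, 0.1 mg/ml BSA and 0.5 mM ATP for 60 minutes at 37°C. Start with salt low and keep it identical across reactions, counting protein stocks. Stop with SDS, EDTA and proteinase K, run 1% agarose, and stain afterwards.

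- Spend about 10 reactions testing 25 to 100 nM MLH1-MLH3 in 0.5 to 1 mM manganese, with and without ATP.
- Spend about 20 in 5 mM magnesium, starting with 50 nM each of MLH1-MLH3, MSH4-MSH5, EXO1 D173A and RFC, plus 100 nM PCNA. Omit each in turn. If stimulation is weak, try MSH4-MSH5 with MLH1-MLH3 alone in manganese.
- Use about 15 to choose a time and MSH4-MSH5 range giving 20 to 50% nicking.
- Reserve about 60 for wild type and four variants at three concentrations on three days, including controls. That leaves 45 for repeats and second preps.

Test every MSH4-MSH5 prep without MLH1-MLH3, which costs none of your limiting protein, because contaminating nuclease could make a dead variant look fine. The complete reaction with D1223N should also stay at background.

Subtract the signal without MSH4-MSH5 and normalize to wild type on the same gel. Call a variant impaired if the deficit repeats with a second, intact heterodimer prep. Low salt can hide an activation defect in yeast Msh2-Msh6 and may or may not do so here, so use a few spare reactions to retest normal-looking variants at the highest salt that wild type tolerates. Call a variant normal in this assay only if it tracks wild type at subsaturating concentrations, since plasmid nicking can miss defects in junction recognition or meiotic function.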